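How do you know that you removed only what you meant to? Immunologists inject clodronate liposomes into a mouse's abdomen to kill the macrophages there. The liposomes drain into blood and kill most liver macrophages too, so two losses may be read as one.

Ecologists add BES to lake water to silence methane-making microbes, then subtract. But BES can stimulate other methane production, possibly by photosynthetic bacteria, making those microbes seem less important. In both cases, the difference from control contains a second effect.

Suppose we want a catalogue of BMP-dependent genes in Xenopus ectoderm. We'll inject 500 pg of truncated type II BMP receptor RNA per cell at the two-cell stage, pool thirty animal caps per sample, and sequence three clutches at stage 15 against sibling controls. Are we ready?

Again, one subtraction will collect everything the intervention touches. Our counterpart of the liver is Activin/Nodal–Smad2 signaling, which this receptor can suppress more deeply than BMP itself. Smad2 targets could enter our catalogue, along with retinal genes, since dual blockade favors retina in grafts.

Published results are mixed, so check before sequencing. Blot phospho-Smad1/5/8 and phospho-Smad2 across 0, 30, 60, 125, 250 and 500 pg. Take the highest dose sparing Smad2, even with BMP partly active. If no useful dose does, label the catalogue dual inhibition. Before using it to guide retina production elsewhere, compare with and without Activin/Nodal inhibition, because sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.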